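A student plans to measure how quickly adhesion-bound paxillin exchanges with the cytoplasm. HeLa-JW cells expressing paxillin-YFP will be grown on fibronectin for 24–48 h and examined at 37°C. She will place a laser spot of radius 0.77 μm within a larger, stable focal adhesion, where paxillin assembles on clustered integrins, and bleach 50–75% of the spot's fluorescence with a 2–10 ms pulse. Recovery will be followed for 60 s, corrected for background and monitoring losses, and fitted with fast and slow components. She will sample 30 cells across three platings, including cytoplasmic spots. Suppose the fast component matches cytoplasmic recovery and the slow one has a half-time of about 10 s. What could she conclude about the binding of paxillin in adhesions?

Consider a paxillin molecule in the spot. If free, it leaves within tens of milliseconds. If bound, it stays until its contacts with adhesion partners release, and an unbleached molecule can then take its place. The millisecond pulse mainly extinguishes its YFP tag, and the cell remains warm, spread and attached. A stable adhesion persists for many minutes, so the molecule is measured in essentially the state of interest.

One concern is that unbleached paxillin could slide in from the rest of the adhesion without entering the cytoplasm. To give a 10 s half-time over this radius, it would need a lateral diffusion coefficient of roughly 0.015 μm²/s while remaining bound throughout. That is plausible for a free membrane protein, but unlikely for the bulk of paxillin attached to clustered, ligand-bound integrins and their actin-linked scaffold. Slow drift in a stable adhesion would also cover only a small part of the spot in 10 s. Sideways supply is therefore likely to be minor.

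A released molecule might also rebind nearby before escaping, lengthening its apparent stay. However, cytoplasmic refilling is some hundreds of times faster than the slow phase, and the adhesion is a thin layer open to the cytoplasm above. Diffusive supply is unlikely to be limiting, and any immediate recapture simply forms part of the effective residence time. The 60 s record covers six half-times, or about 98% of this component's recovery.

She can reasonably conclude that the spot contains freely diffusing paxillin plus a reversibly bound population that exchanges with the cytoplasm with a half-time of about 10 s. This corresponds to an apparent dissociation rate of about 0.07 s⁻¹ and a mean residence time of about 14 s. Paxillin thus binds transiently and is replaced many times while the adhesion persists, although the rate alone gives neither its affinity nor the partner responsible.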